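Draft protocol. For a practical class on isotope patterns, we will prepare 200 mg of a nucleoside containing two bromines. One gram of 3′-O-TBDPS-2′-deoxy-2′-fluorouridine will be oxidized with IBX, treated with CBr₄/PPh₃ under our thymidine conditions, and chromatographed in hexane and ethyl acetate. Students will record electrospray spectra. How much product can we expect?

Comments. This draft treats a change on the ring as irrelevant to reactions outside it. Yet such a change can reposition a fragile intermediate next to an unblocked group that consumes it.

Fluorine may do that here, tipping the sugar so that the aldehyde reacts with uracil. Whatever the mechanism, expect mostly highly polar material and too little dibromide for the class. Heating longer won't recover it. The base needs a benzoyl that thymidine can do without:

1. Mask the 5′-hydroxyl with dimethoxytrityl.
2. Benzoylate N3 with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours.
3. Detritylate, purify, and confirm loss of the imide NH.
4. Oxidize and olefinate, expecting 50–55% over both steps.
5. Tell students to look for the 1:2:1 cluster 104 mass units higher than originally planned.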